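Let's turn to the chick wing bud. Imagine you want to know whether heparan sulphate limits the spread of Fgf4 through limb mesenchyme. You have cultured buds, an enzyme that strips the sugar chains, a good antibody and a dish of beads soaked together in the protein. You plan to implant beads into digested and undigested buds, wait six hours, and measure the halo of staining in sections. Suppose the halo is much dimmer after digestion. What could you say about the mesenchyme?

Less than you'd like. A halo depends on the tissue and on whatever feeds it, and a bead is a small store that can be used up. Soaking beads together makes them equal only at the start.

We know they can part company in embryonic mouse forebrain explants. Pretreat that tissue with heparanase, and an Fgf8 bead fades to roughly half strength by four hours. Leave it untreated, and the bead stays bright. Meanwhile, the treated gradient starts out stronger than control, at one hour, and ends up scarcely detectable. Your conclusion would depend on when you happened to look.

Does Fgf4 do this in a wing bud? The forebrain can't settle that for us, so here is how you check.

First, and above all, give yourself several times. Fix separate buds at six hours and at two or more early points, carrying digested and undigested buds through in parallel. One, two and four hours works in forebrain, and you could try those here, letting the beads tell you which are usable. Why two early points? Because the profiles can swap order even while the sources are equal.

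Second, stain your sections together and photograph them all at the same exposure, with nothing saturated.

Third, resist the habit of cutting the bead out of the picture. Trace a thin band at its outer edge, measure the fluorescence and take away the background.

Fourth, at each time, ask whether the groups' beads differ by more than the variation among buds. If they do, you have two different sources. You report that, and you say that the halo reflects source and tissue in a way you cannot separate. Your earlier samples don't change that verdict.

If the beads agree, go ahead and mask them. Those are the times from which you draw your conclusions about the mesenchyme.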